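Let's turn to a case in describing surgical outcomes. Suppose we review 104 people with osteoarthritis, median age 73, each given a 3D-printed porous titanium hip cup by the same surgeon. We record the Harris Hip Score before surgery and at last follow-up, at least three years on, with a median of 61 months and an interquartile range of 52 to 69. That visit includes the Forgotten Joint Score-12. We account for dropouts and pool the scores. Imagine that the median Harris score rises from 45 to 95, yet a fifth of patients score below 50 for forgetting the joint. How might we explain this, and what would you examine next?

We should start with what each score asks. The Harris score mainly rewards freedom from pain and ordinary function, and successful replacements crowd near its ceiling of 100. The Forgotten Joint Score asks how often someone notices the hip. A person can walk well, climb stairs and have little pain while remaining aware of it every day.

We might wonder whether the different follow-up times explain the low scores. That would require substantial recovery or decline across the period sampled. Most recovery is complete within one or two years, all our patients are past three, and the middle half were seen within a 17-month window. Wear and age-related decline are generally slow over that span. Both scores also come from the same visit, so timing is a poor explanation for the contrast, and pooling is reasonable.

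Next we would plot the two scores against each other for individual patients, since a median of 95 can conceal some poor results. In the roughly 21 people scoring below 50, we would look for iliopsoas irritation, abductor or trochanteric pain, leg-length difference, and spinal or opposite-hip disease, and review radiographs for component position and fixation.

Our most likely explanation is that the operation greatly improved pain and function, while a minority retain joint awareness that the Harris score is too coarse to detect. That finding alone does not imply a failing cup.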